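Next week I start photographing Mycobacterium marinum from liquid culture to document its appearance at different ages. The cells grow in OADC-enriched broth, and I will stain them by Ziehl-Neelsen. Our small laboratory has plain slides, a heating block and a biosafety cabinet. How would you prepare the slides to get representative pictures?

Use your cabinet's germicidal lamp, if fitted, as part of fixation. Heated albumin grips glass poorly, so ordinary fixation would leave you photographing only the cells that escaped rinsing away. UV-C converts that same albumin, already in your broth, into a good adhesive.

Air-dry a thin drop and heat it for 2 hours at 65°C. Lay the slide uncovered, facing the lamp, close the cabinet and irradiate for at least 4 hours before staining. About 10 minutes in a borrowed crosslinker at 3.5 mW/cm² also works. Continue handling the slides as infectious.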